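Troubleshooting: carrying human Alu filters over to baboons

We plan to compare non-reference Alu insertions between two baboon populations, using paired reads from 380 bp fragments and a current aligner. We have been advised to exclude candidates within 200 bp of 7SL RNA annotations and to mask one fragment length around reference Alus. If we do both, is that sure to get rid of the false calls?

No, it is not sure to, but do both. In human data, Alu candidates near 7SL are often false even when a random PCR sample looks clean, and pairs flanking reference Alus mimic insertions. The first claim rests on PCR of gene-interrupting calls lacking a matched comparison, and the second on visual review of alignments. Masked human read-pair calls have an overall false discovery rate under about 3%. Other species and current aligners are untested, so assume the same artifacts in baboons without counting on that rate.

The exclusion removes the calls near 7SL whatever causes them. If the cause is general mismapping at multicopy loci, rather than resemblance to Alu, similar errors could remain elsewhere.

Begin with 200 bp around 7SL, which RepeatMasker lists under srpRNA, and 380 bp around Alus. The Alu pad is for pairs only, not long split reads. Plot unmasked candidate density against distance from each annotation, expecting any excess to fall mostly inside those widths. If it reaches farther, PCR a few of the outer calls, and if they are false, extend the mask that far before comparing populations.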